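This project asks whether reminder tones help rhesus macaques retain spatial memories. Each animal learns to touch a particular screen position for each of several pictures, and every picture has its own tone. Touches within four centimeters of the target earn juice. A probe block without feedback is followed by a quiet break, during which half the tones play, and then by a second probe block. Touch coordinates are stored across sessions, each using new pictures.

The primary outcome will be drift, defined as the Euclidean distance between a picture's first and second probe touches. The secondary outcome will be the second touch's distance from the target. Both will be reported.

The wide reward window lets an animal retain an off-center position, which is presumably what a tone would reactivate. A touch can wander around the target at a constant radius, so accuracy may conceal stabilization even when corrected for baseline error.

First-probe errors more than two standard deviations above an animal's mean will be excluded as likely guesses. The remaining cued and uncued pictures will be matched on first-probe error.

Because the rationale comes from humans, in whom the sensitivity advantage is itself tentative, we will validate the reference point with condition labels hidden. Mean drift must fall below mean final error in most animals. Otherwise, initial offsets may be mainly reaching noise, and accuracy will become primary.

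We will then compute uncued minus cued mean drift for each animal and test these values against zero, interpreting positive differences as stabilization.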